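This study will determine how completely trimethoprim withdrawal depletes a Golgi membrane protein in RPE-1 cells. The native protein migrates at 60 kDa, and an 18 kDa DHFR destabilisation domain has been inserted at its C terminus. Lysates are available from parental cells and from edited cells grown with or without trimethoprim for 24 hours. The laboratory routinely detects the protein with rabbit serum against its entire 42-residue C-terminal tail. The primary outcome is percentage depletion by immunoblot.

Scoring an empty withdrawal lane against parental cells could report complete knockdown where none occurred. Fusion can abolish recognition by a tail serum, even after denaturation, possibly because its dominant epitopes require the free terminus. Evidence on frequency is lacking, so recognition will be tested before quantification.

All three lysates will be run on replicate blots and probed separately with the serum and an antibody against a distant domain. Analysis will proceed only if edited cells grown with trimethoprim show a band near 78 kDa that parental cells lack.

If both reagents detect that band, either may be used. If only the distant-domain antibody does, it will supply all measurements, and the serum will be reserved for detecting residual native protein. If neither does, we will record expression as unconfirmed.

Percentage depletion will be 100 × [1 − (signal without trimethoprim / signal with trimethoprim)], after loading correction. Twofold dilutions of stabilised edited lysate will define the linear range and detection limit. Persistent smaller bands will be reported as possible fragments separated from the degron.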